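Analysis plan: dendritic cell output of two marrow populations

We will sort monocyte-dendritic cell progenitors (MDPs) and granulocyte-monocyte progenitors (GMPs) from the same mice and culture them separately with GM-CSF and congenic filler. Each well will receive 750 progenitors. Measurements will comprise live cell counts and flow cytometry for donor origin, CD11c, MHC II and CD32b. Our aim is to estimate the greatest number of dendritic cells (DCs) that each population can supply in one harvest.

These counts arise from lineages developing at different speeds. MHC II-high DCs from MDPs peak by about day 7, while those from GMPs, mostly CD32b-positive, peak after two weeks. A shared endpoint at day 7, or even day 9, would understate GMP output. We will therefore maintain cultures for three weeks and sample replicate wells on days 7, 14, 17 and 21. Yield will equal live cells × donor fraction × DC fraction among donor cells. We will report each population's highest yield and its day, which also checks timing so far established in only one laboratory.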